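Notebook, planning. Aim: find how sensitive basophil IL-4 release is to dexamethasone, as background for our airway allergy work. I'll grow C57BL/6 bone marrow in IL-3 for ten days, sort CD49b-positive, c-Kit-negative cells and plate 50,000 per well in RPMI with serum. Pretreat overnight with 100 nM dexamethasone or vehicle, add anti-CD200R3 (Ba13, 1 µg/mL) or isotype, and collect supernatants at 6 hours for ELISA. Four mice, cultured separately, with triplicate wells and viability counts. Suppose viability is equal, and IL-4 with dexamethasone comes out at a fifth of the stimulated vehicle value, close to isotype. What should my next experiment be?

A fall to a fifth would be a large effect, but before building on it I should consider what else the overnight treatment leaves different. I haven't listed IL-3 in the plating medium, and steroid could finish off cells already short of a survival signal. Equal viability argues against that, though, and the vehicle cells go through the same withdrawal and still respond. Solvent is matched too, and 100 nM steroid has no plausible way of disturbing a sandwich ELISA.

Could the drug be acting on some other cell? IL-3 cultures also produce mast cells, but the c-Kit gate removes most of them, and both arms come from the same sort. A few stragglers are unlikely to supply four fifths of the IL-4 in a well full of basophils.

The trigger deserves more thought. Dexamethasone might lower surface CD200R3 overnight, so that the same Ba13 concentration delivers a weaker stimulus. That would matter if I were claiming a particular site of action. However, CD200R3 signals through an ITAM adaptor into much the same machinery as the IgE receptor, and six-hour IL-4 output depends heavily on new transcription, which glucocorticoids are well placed to suppress. I don't need a peculiarity of this receptor to explain the result, and staining for it wouldn't change my next step for a background measurement.

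What I would still lack is the sensitivity itself. One concentration that pushes release almost to baseline cannot distinguish a half-maximal effect at 1 nM from one at 20 nM.

I'm fairly confident the inhibition would be real, so next comes a dose response in the same assay. I'll run vehicle and half-log steps from 0.1 to 300 nM at constant solvent, keeping the isotype wells, viability counts and timing as they are. I'll fit each of the four mice separately and report the IC50 and maximal inhibition for Ba13-induced release.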